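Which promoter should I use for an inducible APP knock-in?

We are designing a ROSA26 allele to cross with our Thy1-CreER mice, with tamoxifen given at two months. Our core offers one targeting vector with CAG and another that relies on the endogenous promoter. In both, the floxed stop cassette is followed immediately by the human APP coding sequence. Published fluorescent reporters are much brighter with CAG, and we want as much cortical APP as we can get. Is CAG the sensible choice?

Yes, use CAG. Promoter strength and reporter brightness become unreliable guides when Cre turns on a tTA converter, which must then activate a separate tetO transgene. In that arrangement, a line that looks stronger on paper can give no detectable protein with a new driver and responder.

Your APP sequence sits directly behind the stop cassette. Once Cre removes the stop, the promoter you chose transcribes APP itself, so there is no converter to fail. With the same locus and coding sequence, the usual expectation that CAG gives more protein is sound.

Go ahead and characterize the allele as you would any new knock-in. Confirm human APP with 6E10, measure total APP with Y188 against nontransgenic littermates, and include animals without tamoxifen to assess leak.

Keep your expectations modest, since even CAG at this locus gives roughly twice endogenous APP in heterozygotes and three to four times in homozygotes. If you need plaques within a year, plan on homozygotes and an aggressive combination of mutations, such as Swedish/Iberian.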